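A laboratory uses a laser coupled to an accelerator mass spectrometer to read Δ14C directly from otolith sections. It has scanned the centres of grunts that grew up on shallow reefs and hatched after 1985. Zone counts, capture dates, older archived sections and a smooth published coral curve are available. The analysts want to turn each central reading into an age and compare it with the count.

Otolith carbonate retains the Δ14C it had when deposited, however it is later measured. After about 1980, local material follows approximately L(t) = a − mt, where m is the positive rate of decline. A core formed at time b therefore reads a − mb.

Suppose the coral follows a parallel line, R(t) = a + d − mt. Matching the core to it gives a date b′ satisfying a + d − mb′ = a − mb, so b′ = b + d/m. Since the capture date is fixed:

Estimated age − true age = −d/m.

With d = 5‰ and m = 2.3‰ per year, fish appear about two years too young. Adding a constant leaves R² unchanged, so a tight fit cannot reveal d. Location cannot supply its sign either, since even corals near rivers can exceed local fish. Finding d requires otolith material whose date is independently known.

1. Select 25 to 30 whole age-0 otoliths or adult edges from several sites across three decades. For edges, sample the outer 0.2 mm beside the sulcus, milling if the laser signal is too imprecise.
2. Regress Δ14C on each sample's formation midpoint to obtain L(t) and 95% prediction intervals.
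3. Compare coral and otolith slopes over shared years. If they agree, the difference in level is d.
4. Measure only core material, and date it as capture year − zone count + spawning time as a year fraction + half the period sampled in years.
5. Calculate S(k) = Σ[core Δ14C − L(core date − k)]² for whole numbers k from −3 to 3. A minimum at zero supports the counts, while one at positive k indicates underageing. Near ties leave a one-year bias unresolved.

The derivation assumes that juveniles inhabited the reference water, because depleted nurseries make correct counts look excessive. If the reference uses another species, check that known-age grunt juveniles fall within its intervals.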